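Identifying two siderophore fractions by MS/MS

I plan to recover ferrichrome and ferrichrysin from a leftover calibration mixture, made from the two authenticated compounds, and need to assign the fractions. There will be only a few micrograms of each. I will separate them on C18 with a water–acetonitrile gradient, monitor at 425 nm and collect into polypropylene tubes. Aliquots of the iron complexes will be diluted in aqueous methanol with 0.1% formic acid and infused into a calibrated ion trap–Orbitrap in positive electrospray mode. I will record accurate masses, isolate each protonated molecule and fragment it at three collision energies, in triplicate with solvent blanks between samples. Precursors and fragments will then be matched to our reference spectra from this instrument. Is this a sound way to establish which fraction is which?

Let's start with what each detector sees. Absorbance at 425 nm comes from the iron–hydroxamate centre, which both compounds share, so it locates the peaks without naming them. The assignment rests on mass. Ferrichrysin has two serines where ferrichrome has two glycines, so we expect the protonated iron complexes near m/z 801.26 and 741.24, respectively, about 60.02 apart.

Could one imitate the other? Sodium and potassium adducts sit about 22 and 38 units above the protonated molecule, so neither bridges that gap. An acetic acid adduct of ferrichrome would match ferrichrysin's formula, but we are using formic acid, and such a loose cluster would fall apart under gentle activation. In the other direction, serine side chains can lose formaldehyde, and two such losses would bring ferrichrysin down to ferrichrome's mass. However, that would have to happen almost completely in the source to fool us, leaving neither the parent nor the single loss visible, which is implausible in ordinary electrospray. An isomer would be a concern in a culture extract, but this mixture was made from two authenticated compounds, and we have reference spectra from the same instrument.

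Could the right signal be hidden? These chelates bind iron very tightly, so brief exposure to 0.1% formic acid is unlikely to strip much of it. Quantity is also comfortable, since one microgram in 200 microlitres gives roughly six or seven micromolar, ample for infusion. If the peaks overlapped, we would see both precursors in one fraction, while carryover would show in the intervening blanks. If a tube held neither compound, background ions would be very unlikely to reproduce the accurate mass, the iron isotope pattern and the fragments together.

The risk of swapping the assignments is therefore very low, and I am confident that this method will tell us which fraction is which. Go ahead as planned.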